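A cell biologist would naturally assume that mouse fibroblasts immortalised with large T protein have no working p53, the damage regulator that it inhibits. Yet severe, lasting DNA damage still induces p53 target genes, probably because strong signalling overcomes the restraint.

A parasitologist might similarly trust a Toxoplasma strain that cannot grow in a dish without uracil. In immunodeficient mice it can multiply slowly and prove fatal, probably by scavenging small amounts. Both systems are impaired enough to pass one test, while remaining capable under other conditions.

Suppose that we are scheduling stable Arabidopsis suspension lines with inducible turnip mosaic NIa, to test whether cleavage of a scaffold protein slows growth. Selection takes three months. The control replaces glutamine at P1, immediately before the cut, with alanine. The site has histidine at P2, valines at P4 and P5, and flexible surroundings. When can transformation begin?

The timetable rests on an impairment being absolute, and sustained exposure tends to reveal whatever function is left. The substitution matches large T or the nutritional defect, while prolonged induction matches the damage or the permissive mouse. If both lines suffered cleavage and slowed, we would spend months concluding that cleavage was irrelevant.

The repair here is particular to NIa. In leaves, a P1 alanine mutant can remain cleavable, probably because alanine becomes P1′, the residue after the cut, while the P5 valine becomes P4. This is only a suspicion for cultured cells, so allow time for a pilot.

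1. Slide the mutant's cut one or two residues each way. Flag valine at P4 with alanine, serine, glycine or threonine at P1′.
2. Where the upstream position fits, as here, change both P2 and P1 to alanine and rescan.
3. Transiently express wild type and both mutants, tagged at both ends, with active and inactive protease.
4. Begin stable transformation with a mutant that gives no detectable fragments.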